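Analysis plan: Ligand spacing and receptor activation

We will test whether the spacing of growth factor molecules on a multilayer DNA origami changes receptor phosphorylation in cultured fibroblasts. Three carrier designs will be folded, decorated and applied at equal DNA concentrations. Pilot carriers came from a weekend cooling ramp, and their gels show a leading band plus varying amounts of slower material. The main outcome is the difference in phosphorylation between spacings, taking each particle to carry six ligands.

Multimers carry extra ligands and could mimic a spacing effect, so we will settle annealing first. Folding may need only 1–4 hours, and further warm incubation appears mainly to join finished carriers. For each design, we will denature at 67 °C and record light scattering while cooling 1 °C every 30 minutes. Production runs will denature, visit only the steps with large rises, hold each until its plateau, and cool quickly to 4 °C. Because the benefit is unquantified and aggregates also scatter, gels and imaging must confirm monomers before we compare cell responses.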